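Why would a fit report things that do not exist? A high-speed atomic force microscope draws a molecule line by line, so movement frays its outline. Software that matches motionless templates to the picture explains the fraying with wrong shapes and tilts, exaggerating the molecule's variety.

A molecular energy model can likewise invent a fall in energy where a barrier belongs. This happens when its single-atom terms are fixed from the mean training energy, probably because the fitted interactions then lack a deep binding well. Each model is forbidden to revise one premise, and distorts its answer instead.

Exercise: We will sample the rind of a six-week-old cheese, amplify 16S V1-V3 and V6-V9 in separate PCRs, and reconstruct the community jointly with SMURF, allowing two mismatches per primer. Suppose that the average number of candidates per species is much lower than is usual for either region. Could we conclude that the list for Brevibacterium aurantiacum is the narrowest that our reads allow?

Solution: This fit also holds a premise that the data cannot revise, so discrepancies will be passed to its output. Equal contribution to each amplified region is the counterpart of the motionless template or the fixed atomic term. Uneven PCR supplies the fraying, and references predicted to amplify only in the overrepresented region are the spurious shapes. Sequencing errors add others. A good community average could conceal an inflated Brevibacterium list.

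The conclusion is therefore unsupported. Joint reconstruction explains read counts without intersecting lists, and a substantial minority of species finish more ambiguous than in their better region. Repeat the full reconstruction for each region alone, keeping the settings. In all three runs, collect every group assigned to the species, divide its frequency equally among its members, and normalize within the species to obtain p. Report each run's exp(−Σ p ln p). Take the lowest-scoring list provisionally, and verify it against an isolate's full-length sequence if possible.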